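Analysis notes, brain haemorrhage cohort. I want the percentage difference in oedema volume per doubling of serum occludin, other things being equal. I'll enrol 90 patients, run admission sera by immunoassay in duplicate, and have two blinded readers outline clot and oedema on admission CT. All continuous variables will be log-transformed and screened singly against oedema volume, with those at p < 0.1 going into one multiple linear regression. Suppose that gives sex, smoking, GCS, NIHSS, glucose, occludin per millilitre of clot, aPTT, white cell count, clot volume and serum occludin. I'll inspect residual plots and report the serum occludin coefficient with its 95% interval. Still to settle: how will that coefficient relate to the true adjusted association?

Your coefficient depends on how much occludin can vary once the other predictors are held fixed, so it is worth checking how much variation is left. GCS, NIHSS and clot volume will overlap, but correlations of roughly 0.7 inflate standard errors only about 1.4-fold, and mostly for those variables themselves. With 90 patients and ten predictors, that would cost some precision without spoiling the occludin estimate.

Occludin per millilitre of clot is a much bigger matter. After transformation, log(occludin/clot) equals log occludin minus log clot volume exactly, and both of those are also in your model. You have three columns carrying two pieces of information, so occludin has no independent variation left at all. You cannot double it while holding both clot volume and occludin per millilitre constant. Adding any number to the occludin coefficient and subtracting it from the other two gives identical fitted values, so residual plots can look perfectly healthy.

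What you see will depend on the software. It may refuse the fit, mark a coefficient as missing, or drop a term. If it drops the ratio, you get the intended quantity by luck. If it drops clot volume, the occludin coefficient describes doubling occludin and clot together. For illustration, true slopes of 0.2 for occludin and 0.7 for clot would appear as 0.9, turning 15% per doubling into about 87%. If the ratio was rounded before logging, the model may run but give an arbitrary coefficient with an enormous interval.

As specified, then, the coefficient is not identifiable and cannot be read as the true adjusted association, however many patients you enrol. Remove the ratio, keep log occludin and log clot volume, and preferably choose the remaining covariates on clinical grounds. With the same log base for oedema and occludin, report 100 × (2^b − 1) percent per doubling, where b is the occludin coefficient, and transform the interval limits likewise.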